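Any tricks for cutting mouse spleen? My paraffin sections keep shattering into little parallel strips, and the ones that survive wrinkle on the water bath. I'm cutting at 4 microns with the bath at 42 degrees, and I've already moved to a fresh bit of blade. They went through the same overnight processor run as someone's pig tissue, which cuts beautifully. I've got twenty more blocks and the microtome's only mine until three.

Your spleens are probably overdehydrated from a schedule suited to larger pig tissue, and soaking usually rescues them.

- Face all twenty blocks now and put them face down on wet ice for 15 to 20 minutes, leaving the rest soaking as you cut.
- Cut slowly and collect the first few good sections, since the soak only penetrates a little. Resoak when shattering returns.
- Give stubborn blocks a minute in warm water, rechill and try 5 microns. If they still chatter, tighten the clamps.
- For wrinkles, float sections on room temperature water or 20% ethanol before the 42 degree bath.

Cut your most important blocks first. Next time, ask for a shorter run, around 20 to 30 minutes per station.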